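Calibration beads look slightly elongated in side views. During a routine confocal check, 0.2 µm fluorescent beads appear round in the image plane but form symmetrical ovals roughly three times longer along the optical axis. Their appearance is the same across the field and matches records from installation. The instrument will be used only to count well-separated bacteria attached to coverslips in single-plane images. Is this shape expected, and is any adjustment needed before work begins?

Yes, that shape is expected, and no adjustment is needed. A confocal microscope resolves less well along the optical axis than across the image plane, so a 0.2 µm bead normally appears about three times longer in side view. The symmetry, consistency across the field and match to installation records all indicate a healthy instrument.

The elongation won't affect counts of well-separated bacteria in a single plane. Use No. 1.5 coverslips, a pinhole of about one Airy unit and pixels around 0.1 µm, and focus on the attached cells in each field. Save today's bead images with their settings for the next routine check, and go ahead with counting.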